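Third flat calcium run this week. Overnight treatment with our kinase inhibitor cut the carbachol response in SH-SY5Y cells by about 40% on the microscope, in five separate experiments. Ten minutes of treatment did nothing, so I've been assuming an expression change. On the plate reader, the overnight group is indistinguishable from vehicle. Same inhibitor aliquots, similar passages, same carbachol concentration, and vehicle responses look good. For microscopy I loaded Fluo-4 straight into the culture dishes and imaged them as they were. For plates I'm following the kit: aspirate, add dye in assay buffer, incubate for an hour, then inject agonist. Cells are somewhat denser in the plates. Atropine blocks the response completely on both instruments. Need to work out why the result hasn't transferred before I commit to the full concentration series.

My best bet is washout. On the microscope the inhibitor stayed in the dish, but the kit gives the cells an hour without it. The negative ten-minute result shows only that onset is slow, so the effect could still reverse within that hour and needn't involve expression.

Next plate, I'll compare overnight treatment with and without inhibitor in the dye buffer, alongside matched vehicle. I'll also include inhibitor during loading only, to see whether an hour is enough.

If keeping it in restores the 40% drop, I can run the series that way. Otherwise, I'll match the dish density and run a carbachol curve, since a saturated response could hide inhibition, then work near the EC50. My fallback is loading Fluo-4 straight into the culture medium, as I did for imaging.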